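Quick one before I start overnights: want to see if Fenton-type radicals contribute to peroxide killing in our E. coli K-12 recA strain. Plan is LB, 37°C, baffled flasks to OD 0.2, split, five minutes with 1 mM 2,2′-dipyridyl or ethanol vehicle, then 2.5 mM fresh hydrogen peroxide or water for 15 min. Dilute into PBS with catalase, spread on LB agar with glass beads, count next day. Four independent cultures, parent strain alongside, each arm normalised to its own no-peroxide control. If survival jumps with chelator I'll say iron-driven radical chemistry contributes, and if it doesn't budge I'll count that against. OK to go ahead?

Your test depends on the chelator reaching the iron that reacts with peroxide inside the cell. Dipyridyl is small, uncharged and membrane-permeant, and it binds ferrous iron, so five minutes should be enough. LB contains iron, but only at roughly 10 to 20 µM. Even at three ligands per iron, 1 mM leaves a large excess.

The dose could matter because killing mechanisms change with peroxide concentration. At 2.5 mM, though, you are in the range where iron-dependent DNA damage should dominate in growing E. coli. A recA strain repairs that damage poorly, so there should be plenty of killing to rescue. The parent may die too little to show much protection, which would not undermine the result. Cellular catalase and the medium will consume some peroxide, but are unlikely to remove this dose too quickly at OD 0.2.

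I also considered whether dipyridyl could protect simply by slowing growth or changing gene expression. Prolonged iron starvation could, but five minutes allows little adaptation, and your matched no-peroxide controls account for any viability loss from chelator or ethanol. They also account for the poor baseline plating efficiency of recA cells. Dilution into catalase stops the exposure and limits further killing once the chelator is diluted away. Finally, dipyridyl can bind other metals and cannot identify the damaging radical, but iron is by far the likeliest target here, and your claim is suitably modest.

Go ahead as planned. I am fairly confident that none of these risks warrants a change. A clear rise in survival would support a contribution from iron-driven radical chemistry, and unchanged survival despite substantial killing in the vehicle arm would reasonably count against it under these conditions.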